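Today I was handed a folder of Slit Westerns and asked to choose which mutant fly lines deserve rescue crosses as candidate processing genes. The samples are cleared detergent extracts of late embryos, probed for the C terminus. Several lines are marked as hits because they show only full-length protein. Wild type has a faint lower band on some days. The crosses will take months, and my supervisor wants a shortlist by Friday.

I can't rank these yet, because a missing C-terminal band could reflect extraction and doesn't measure cleavage. Labs get conflicting results for unknown reasons: about 80 kDa without collagenase, or about 40 kDa mostly after it. I need to check ours.

I'll inspect both positions and reprobe for the 150 kDa N-terminal fragment, since lines that have it still cleave Slit. Where the C-terminal piece stays missing, I'll blot dissociation medium and hot SDS pellet extracts, then test matrix retention with and without collagenase, alongside wild type. Only defects surviving those checks justify crosses.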